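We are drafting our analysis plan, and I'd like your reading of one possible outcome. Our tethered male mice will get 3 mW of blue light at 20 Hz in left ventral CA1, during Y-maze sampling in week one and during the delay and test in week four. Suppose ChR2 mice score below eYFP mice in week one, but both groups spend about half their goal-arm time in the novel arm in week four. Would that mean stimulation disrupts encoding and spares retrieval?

A novelty test can reveal a deficit only when controls prefer the novel arm, and half of goal-arm time is chance. Week four would be a failed assay, showing neither spared nor impaired retrieval. Week one would stand, provided its own controls were well above 50%.

It is also the outcome to expect, since opsin-free mice lose their preference in a repeat session with that delay-and-test light. The illumination is the probable cause, with the earlier maze exposure a weaker candidate. Extra mice won't help, and week one's baseline cannot tell you week four's power.

Take tethered, opsin-free mice through your planned history first, then run week four with the laser on in one group and off in another. If only the lit group fails, try covering the connector and implant and pilot again. If both fail, sort out the assay, tether or retesting, then recheck the light.

Keep week four only if lit controls clearly exceed chance, and size it from their margin. Otherwise, limit the study and its claim to encoding.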